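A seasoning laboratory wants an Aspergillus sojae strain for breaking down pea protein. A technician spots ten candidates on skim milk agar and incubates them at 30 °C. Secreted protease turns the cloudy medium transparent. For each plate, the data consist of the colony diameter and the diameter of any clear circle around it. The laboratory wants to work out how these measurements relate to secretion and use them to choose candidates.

The usual approach scores the rim immediately, but that confounds digestion with spreading. With outer clearing diameter H and colony diameter C, the visible width is W = (H − C)/2. Over any interval, therefore, ΔW = (ΔH − ΔC)/2. If mycelium keeps pace with clearing, W stays near zero despite ample secretion. Measuring earlier reduces C, but also leaves less accumulated enzyme.

We need an interval in which ΔC is zero while H increases. Refrigeration can supply it, because growth essentially stops while released protease still diffuses and slowly digests. Then ΔW ≈ ΔH/2.

Accordingly, inoculate about 1,000 conidia onto replicate plates matched in depth and nitrate-free composition. Allow 3 days at 30 °C, less if crowded, and mark the edges. Follow with 7 days at 4 °C without drying, then report C, H and W.

The derivation does not establish the best timings. Verify stationary edges, clearing by a known producer and opaque blanks, then standardize the schedule. Since H also reflects enzyme mobility and cold activity, confirm candidates with supernatant assays under pea-processing conditions.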